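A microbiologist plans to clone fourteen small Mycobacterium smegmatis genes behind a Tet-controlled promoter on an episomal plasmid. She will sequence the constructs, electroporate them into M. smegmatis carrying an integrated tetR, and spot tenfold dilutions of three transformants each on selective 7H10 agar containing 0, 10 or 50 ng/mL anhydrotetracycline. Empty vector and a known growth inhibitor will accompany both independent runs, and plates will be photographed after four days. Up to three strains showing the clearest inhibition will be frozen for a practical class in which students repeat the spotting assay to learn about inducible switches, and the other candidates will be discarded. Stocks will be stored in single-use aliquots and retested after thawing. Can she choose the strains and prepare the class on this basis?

The class needs only a strain that grows well without inducer and visibly badly with it, and the screen tests exactly that. With a doubling time of three to four hours, M. smegmatis has time for roughly 25 to 30 generations in four days, enough to form colonies from single cells. Even halving that growth rate would leave thousands of times fewer cells per colony, so useful inhibition should be obvious.

Leaky expression from a multicopy plasmid could sicken uninduced cells or prevent recovery of the most toxic constructs. The former will show against empty vector on the inducer-free plates, and the latter merely costs a candidate. Escape mutants are also plausible, but at an illustrative frequency of one in ten thousand, they would give about ten colonies in a spot of 100,000 cells and leave several dilutions of clear contrast. A culture dominated by escapers would stand out among three transformants and two runs.

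Anhydrotetracycline decays with light and warmth, so some late growth at 10 ng/mL would be unsurprising. The 50 ng/mL plates provide a little over two half-lives of extra margin, and the known inhibitor will reveal a general failure of induction. Inhibition might also reflect the burden of overexpression and say little about a gene's normal role, but it would demonstrate the switch equally well. Since no biological claim is being made about the discarded genes, false negatives matter little. The main uncertainty is how many of the fourteen will inhibit growth, and one is enough.

She can choose the strains and prepare the class as planned. Single-use aliquots limit the passaging that would enrich escapers, and the retest after thawing checks the very material the students will receive.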